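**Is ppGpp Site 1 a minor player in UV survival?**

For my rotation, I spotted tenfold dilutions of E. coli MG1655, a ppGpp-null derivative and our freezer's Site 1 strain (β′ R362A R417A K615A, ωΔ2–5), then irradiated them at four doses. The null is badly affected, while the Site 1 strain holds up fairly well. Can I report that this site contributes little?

**Best answer**

No, because that allele can greatly understate the site's role. It mostly removes contacts to ppGpp's phosphates and spares those that recognize guanine, so it may still bind. Make β′ K615A I619A D622A Q623A instead, keeping ω intact, to disable the guanine pocket. Verify loss of binding with radiolabeled ppGpp and purified elongation complexes, using wild type as your positive control. Then irradiate the new strain beside MG1655 and the null. Expect it to be nearly as sensitive as the null, with a small gap at low doses.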